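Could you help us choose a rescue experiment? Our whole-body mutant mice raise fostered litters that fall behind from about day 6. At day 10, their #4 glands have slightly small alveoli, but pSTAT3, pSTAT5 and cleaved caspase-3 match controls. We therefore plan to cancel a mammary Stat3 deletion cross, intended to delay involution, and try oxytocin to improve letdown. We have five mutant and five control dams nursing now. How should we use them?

Keep the cross for now. Your reason for cancelling it rests on #4, and a dam can have normal markers there while her thoracic #3 glands involute. Oxytocin cannot eject milk from alveoli that have been lost. This regional pattern is only sparsely documented, but your current dams let you check for it.

Log teat use and pup losses until day 10, then photograph all five pairs. Weigh #3 and #4 from every dam, however small, and take anything else abnormal with a matching control. Fix one side and freeze the other, labelling each position separately.

Give both positions your three stains, plus β-casein, alveolar abundance and nuclear density. Compare genotypes by position, with one value per dam, and test whether the gap between #3 and #4 changes with genotype.

Then choose. Alveolar loss with high pSTAT3, increased cell death and low pSTAT5 at either site keeps the cross worthwhile, provided those teats were suckled and virgin and late-pregnant glands show normal development. If neither site is involuting, testing letdown is a sensible next move.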